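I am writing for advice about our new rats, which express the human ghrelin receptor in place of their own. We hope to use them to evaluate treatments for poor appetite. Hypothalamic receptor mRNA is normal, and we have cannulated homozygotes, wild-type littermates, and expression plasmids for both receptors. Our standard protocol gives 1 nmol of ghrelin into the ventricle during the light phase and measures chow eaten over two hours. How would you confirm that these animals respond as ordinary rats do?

The most important change is to choose the dose by titration. A standard dose is meant to give a strong effect, and a less sensitive receptor may reach the same ceiling. In mice with human MC4R, even 200 pmol of central α-MSH can mask a deficit detectable at about 40 pmol. The evidence for those amounts is limited, and you must find your own for ghrelin.

1. Use acylated rat ghrelin, because that is the agonist the human receptor encounters in your animals.

2. Run concentration-response curves for both receptors in cells at matched expression, ideally reading G protein activation directly. Divide the human receptor's half-maximal concentration by the rat receptor's to estimate the potency loss, k. Include any tags present in the knock-in, since they could contribute.

3. Pilot three- to fivefold dose steps in wild-type littermates, and choose a dose near the smallest that reliably increases eating. If response = maximum × dose/(dose + ED50), the genotypes separate most at √k times the wild-type half-maximal dose, ED50. For a hypothetical sixteenfold loss, that means 80% versus 20% of maximum, whereas fifty times more puts both above 90%.

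4. Give each genotype vehicle, the chosen dose, and five times as much ghrelin. The higher dose is a positive control that distinguishes lost potency from an inability to respond.

5. Keep your injection time and feeding window fixed, normalize to each rat's baseline, and test the genotype-by-dose interaction. A significant effect in wild types alone does not show that the genotypes differ.

6. Read a deficit confined to the low dose as reduced sensitivity. If neither dose works in knock-ins, try a potent synthetic agonist and examine trafficking. Increase the low dose if littermates do not respond, and decrease it if both doses saturate both genotypes.

7. Compare growth curves as well, because normal mRNA does not guarantee normal energy balance.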